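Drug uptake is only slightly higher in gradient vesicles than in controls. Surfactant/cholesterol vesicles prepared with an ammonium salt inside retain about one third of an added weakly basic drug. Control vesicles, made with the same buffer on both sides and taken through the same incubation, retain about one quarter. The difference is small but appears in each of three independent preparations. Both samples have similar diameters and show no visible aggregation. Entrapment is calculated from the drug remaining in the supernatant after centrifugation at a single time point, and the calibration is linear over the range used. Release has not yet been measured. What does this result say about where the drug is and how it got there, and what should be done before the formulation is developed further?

Most of the retained drug is probably bound to the membrane, passively equilibrated or caught in the pellet. Only the extra eight or so percentage points can be credited to the gradient, which may be weak or short-lived. Supernatant depletion also counts precipitation and tube adsorption as entrapment.

First run a vesicle-free drug control, then assay washed, lysed pellets for a mass balance. Check the gradient with acridine orange, and measure uptake from 5 to 60 minutes at two temperatures, including room temperature.

If no gradient forms, remove external ammonium more thoroughly. If it fades, load cooler, since heat can make surfactant membranes leaky, or vary the cholesterol in both directions. If it holds, lower the drug dose or raise the external pH so more drug is uncharged and can cross, matching that pH in the control. Then compare release from both preparations, as gradient-trapped drug should leave more slowly.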